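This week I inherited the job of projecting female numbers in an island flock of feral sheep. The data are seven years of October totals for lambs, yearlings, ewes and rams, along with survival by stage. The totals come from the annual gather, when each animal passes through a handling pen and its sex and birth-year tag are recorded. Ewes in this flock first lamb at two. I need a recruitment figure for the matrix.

Could yearlings be hiding in the ewe total? That happens when sheep are classified by looks from a distance, and it would call for pooling yearlings into the denominator and doubling the modeled yearling females. Here, sex and birth year are read in the pen, so no correction is needed.

I'll use R = lambs / ewes aged two or older. With next October's R, my top row is zero for lambs, 0.5 × R × yearling survival for yearlings, which will be adults by then, and 0.5 × R × adult survival for adults.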